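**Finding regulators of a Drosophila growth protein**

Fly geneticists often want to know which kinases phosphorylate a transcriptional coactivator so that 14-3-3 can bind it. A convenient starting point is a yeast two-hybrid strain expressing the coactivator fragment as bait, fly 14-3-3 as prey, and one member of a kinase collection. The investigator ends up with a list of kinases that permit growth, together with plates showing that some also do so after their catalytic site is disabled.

These plates can rank candidates, but persistent growth should not eliminate one. A disabled kinase may still grip both proteins and trigger a sensitive reporter, even though the intact enzyme also strengthens their association by phosphorylation. This explanation is inferred from limited observations, so treat each such hit as unresolved and examine it directly.

Begin by excluding hits that fail on repetition or grow without prey. Assess kinase binding to the prey by co-immunoprecipitation, using the answer only to guide interpretation.

Classification comes from mammalian cells expressing the bait with intact kinase, disabled kinase or empty vector. After verifying comparable expression, determine two quantities:

P = phosphoprotein stain signal / total protein signal of immunoprecipitated bait

B = bait retained on immobilized recombinant prey / input bait

A candidate qualifies when the intact enzyme raises P and B above both controls by more than replicates vary, regardless of its mutant's behavior in yeast. An unchanged P can still hide a single modified site. Follow qualifying kinases with a reporter titration of both forms, and test physiological relevance by perturbing the endogenous kinase in flies.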